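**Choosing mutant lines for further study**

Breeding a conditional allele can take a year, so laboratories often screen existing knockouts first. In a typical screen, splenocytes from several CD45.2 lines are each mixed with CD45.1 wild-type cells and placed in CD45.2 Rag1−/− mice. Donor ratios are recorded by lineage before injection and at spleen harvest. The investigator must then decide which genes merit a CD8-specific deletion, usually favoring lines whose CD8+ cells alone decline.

That pattern can arise with no gene defect at all. Congenic background can leave CD45.2 CD8+ cells two- to tenfold behind while sparing CD4+ and B cells. Before committing to breeding, include a matched wild-type CD45.2 versus wild-type CD45.1 arm in every screening round. Score each recipient as the log2 fold change from input in its CD8+ CD45.2/CD45.1 ratio. Advance a gene when the confidence interval for its mean score minus the control mean lies below zero. Because supporting evidence is sparse, this arm also shows whether your colony has the bias.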